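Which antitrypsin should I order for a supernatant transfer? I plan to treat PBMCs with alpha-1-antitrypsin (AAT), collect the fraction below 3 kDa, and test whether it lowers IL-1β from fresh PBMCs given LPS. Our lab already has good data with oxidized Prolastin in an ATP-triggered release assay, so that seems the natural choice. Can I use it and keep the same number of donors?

I would expect that material to do essentially nothing in your assay. The ranking reverses between these systems. Oxidized AAT is the active form against ATP-triggered release, while suppression by filtrates under LPS goes with a free thiol on Cys232. Prolastin has little of that even before oxidation. Zemaira, whose purification includes reduction, has plenty, so start there.

Check whichever lot arrives. After buffer exchange, run a fluorimetric thiol assay, subtract the blank, and divide by protein molarity to get thiols per molecule. A 4 mg/ml solution is about 77 µM.

Then treat PBMCs at that concentration for 30 minutes without serum, filter, and culture fresh cells in the filtrate with 1 µg/ml LPS for six hours. Measure secreted IL-1β. Your oxidized material makes a useful negative control, alongside filtrates from untreated cells and from AAT without cells.

An active lot might cut release by a quarter to a little over half. That estimate rests on few donors, so get your sample size from your own pilot with that lot.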